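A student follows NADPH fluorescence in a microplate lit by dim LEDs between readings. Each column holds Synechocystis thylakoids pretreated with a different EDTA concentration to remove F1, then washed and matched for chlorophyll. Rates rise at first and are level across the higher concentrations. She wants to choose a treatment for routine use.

**How does this pattern arise?**
EDTA removes both F1 and the light-collecting phycobilisomes. In dim light, their opposing effects flatten the curve.

**What should she do before choosing?**
She should incubate every preparation, including controls, with purified phycobilisomes in EDTA-free buffer containing 10 mM MgCl₂ for 20 minutes in darkness. She should then pellet and assay, increasing the phycobilisomes until rates stabilize.

**Which treatment should she keep?**
She should keep one approaching reconstituted, unstripped membranes given 5 µM FCCP. Expect roughly double the coupled rate, versus about a third extra from stripping alone.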